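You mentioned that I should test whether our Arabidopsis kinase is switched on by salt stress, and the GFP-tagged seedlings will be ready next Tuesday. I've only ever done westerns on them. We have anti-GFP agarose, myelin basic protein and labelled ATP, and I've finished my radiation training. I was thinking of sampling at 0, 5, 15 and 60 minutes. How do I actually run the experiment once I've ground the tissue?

Immunoprecipitate the kinase and assay it on the beads. Your time points are fine, but include mock-treated and untagged seedlings.

- Extract cold in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with protease and phosphatase inhibitors, then spin.
- Rotate 500 µg protein with 20 µL beads for two hours at 4 °C.
- Wash three times, then once in kinase buffer (25 mM Tris pH 7.5, 10 mM magnesium chloride, 1 mM DTT).
- Add 25 µL kinase buffer containing 5 µg myelin basic protein, 25 µM ATP and 5 µCi gamma-labelled ATP. Incubate shielded for 30 minutes at 30 °C.
- Heat in sample buffer, run a 15% gel, dry and expose. The dye front and running buffer will be radioactive.

Reserve a quarter of the beads before labelling for an anti-GFP western to normalise the signal.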